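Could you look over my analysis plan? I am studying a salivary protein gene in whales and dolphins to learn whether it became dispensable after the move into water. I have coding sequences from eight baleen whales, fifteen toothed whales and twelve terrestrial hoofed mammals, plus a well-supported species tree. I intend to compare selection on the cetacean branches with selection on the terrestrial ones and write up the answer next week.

Plan on three comparisons: all cetaceans, baleen whales alone and toothed whales alone. RELAX fits ω(test) = ω(reference)^K, where ω is dN/dS, with one K for every test branch. Toothed whales could pull it significantly above 1, meaning intensification, even if baleen whales are relaxed. Living in water does not guarantee a common selective history.

1. Map verified stops, frameshifts and splice defects. Retain alignable pseudogenes with disrupted codons masked.
2. Fit all cetaceans for a provisional answer.
3. Fit each whale group, internal branches included. Explicitly assign the same terrestrial reference both times, and leave the other whales unlabelled. Adjust the p-values for multiple tests.
4. Compare directions, since this decides what you can write. If both K estimates lie on the same side of 1, the overall fit is a fair summary. Otherwise, report two results and make no claim about cetaceans generally.
5. Check against the mutation map, and repeat without any pseudogenes.

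A nonsignificant group remains unresolved, and K below 1 does not by itself show that the protein is dispensable.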